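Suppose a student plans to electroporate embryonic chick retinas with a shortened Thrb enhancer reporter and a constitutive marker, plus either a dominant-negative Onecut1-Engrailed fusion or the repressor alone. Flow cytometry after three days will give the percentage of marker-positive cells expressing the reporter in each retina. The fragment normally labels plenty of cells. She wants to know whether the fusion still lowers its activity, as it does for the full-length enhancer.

**1. When does this kind of experiment need more than the repressor-alone control?**

It needs more when the claim is that an enhancer is specifically upregulated. The fusion raises several enhancers in chick retina about 2- to 4-fold, including the unrelated Chx10 enhancer. Such a claim requires unrelated enhancers tested under both effectors, and it fails if they rise just as much.

**2. Does that apply to this student?**

No. She is asking whether a reporter falls. The broad effect pushes reporters upward, so whatever causes it, it cannot supply the decrease she is looking for. Comparison with the repressor alone answers her question, and her fragment's ample baseline leaves room to see a drop.

**3. How should she analyze the data and decide?**

She should divide the mean percentage with the fusion by the mean with the repressor alone, and calculate a confidence interval using retinas as replicates. If it includes 1 or lies above it, she should report that no decrease was shown. If it lies wholly below 1, she should conclude that the fusion still lowers the shortened enhancer's activity.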